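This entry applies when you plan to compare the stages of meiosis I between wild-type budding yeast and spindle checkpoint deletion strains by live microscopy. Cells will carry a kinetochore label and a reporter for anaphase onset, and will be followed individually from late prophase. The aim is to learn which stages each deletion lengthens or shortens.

Most people would call metaphase I at kinetochore splitting and anaphase I at Cdc14 release. In SK1, that serves for wild type and mad3Δ, but mad1Δ and mad2Δ cells frequently release Cdc14 first. In other backgrounds, where this remains unproven, use the same steps as a starting check.

1. Record kinetochore reclustering, splitting and Cdc14 release in every cell, so that no order is presumed.
2. Report reclustering to splitting apart from metaphase I. This interval lengthens in mad1Δ and mad2Δ, although their total time to release shrinks.
3. Plot release time minus splitting time cell by cell. Values below zero expose reversals that an average can conceal.
4. Run mad3Δ alongside, because it lacks the checkpoint yet has neither the reversal nor the delay.
5. Image Rec8-GFP in sister strains with Mtw1-tdTomato. Bulk Rec8 loss marks anaphase I in SK1 mad2Δ but is not validated in mad1Δ.
6. Confirm in each genotype that Rec8 loss comes after splitting and matches poleward separation, then use it to score anaphase I in mad1Δ and mad2Δ.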